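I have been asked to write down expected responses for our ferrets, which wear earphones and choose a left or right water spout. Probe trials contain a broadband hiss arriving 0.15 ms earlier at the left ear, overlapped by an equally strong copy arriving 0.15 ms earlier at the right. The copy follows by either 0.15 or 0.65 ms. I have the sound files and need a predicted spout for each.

I should compare the ears' spectra over their full width. At 0.15 ms, delay equals interaural time difference and the right ear is never weaker, so I predict right. At 0.65 ms, the stronger ear alternates across frequency, so I predict left, although 500–750 Hz alone would send me right. Neutral average phase does not make the overlap neutral. Timing favors the lead during within-band envelope rises, which listeners plausibly emphasize. I am borrowing from human hearing at another time difference, so I will pilot both probes.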